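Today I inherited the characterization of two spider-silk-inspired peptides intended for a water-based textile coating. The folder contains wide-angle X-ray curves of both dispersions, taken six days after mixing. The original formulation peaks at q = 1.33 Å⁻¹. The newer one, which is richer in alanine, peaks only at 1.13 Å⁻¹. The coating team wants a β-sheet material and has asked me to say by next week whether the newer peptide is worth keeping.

My first impulse is to drop the newer one, since d = 2π/q gives 4.7 Å for the original and 5.6 Å for its replacement. But a missing strand reflection does not tell me that the sheets are missing. An oblique arrangement could hide that peak without moving the strands apart. Alanine's small side chains also let sheets approach closely, so 5.6 Å is a plausible stacking distance despite the normal 8–12 Å range.

The decision should rest on infrared. I need trifluoroacetate-free samples in D₂O, with the concentration, acidity and counterion of the X-ray dispersions. They must also be six days old, since the structure may drift, so I should start them today. I am looking for a strong, narrow amide I band around 1620 cm⁻¹. Cryo-electron microscopy and small-angle scattering will tell me about fibrils.

With both confirmed, I will recommend keeping it as a differently packed β-sheet material. Without the band, I must consider other conformations. Evidence for the stacking interpretation is thin, so I will call it tentative unless we get diffraction from aligned fibers.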